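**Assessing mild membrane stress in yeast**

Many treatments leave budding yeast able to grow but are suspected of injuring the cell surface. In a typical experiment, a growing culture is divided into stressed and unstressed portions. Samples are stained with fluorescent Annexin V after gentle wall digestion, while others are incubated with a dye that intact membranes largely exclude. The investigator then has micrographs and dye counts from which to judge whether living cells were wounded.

Annexin V totals overstate injury because normal bud scars also expose phosphatidylserine. Counterstain with Calcofluor white, omit patches at chitin rings (scars), and include patches at chitin spots (wounds). Compare the percentages of cells with at least one patch outside scars. Support for this background is sparse, so confirm it in unstressed cells.

Dye counts understate injury, apparently because calcium-driven repair closes most wounds first. Test both portions with and without 20 mM EGTA. High uptake only under stress plus EGTA supports transient wounding, although chelation may also sensitize cells.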